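How would I ever notice a population that my own gate excludes? I've been reading about sorting mouse B cells with mutated antibody genes. The standard sort requires the marker GL7, which some of these cells lack, probably because they lose it as they mature. Everything collected looks right, but early stages are overrepresented, and only examining the rejects can show it. More generally, a definition drawn from familiar examples returns more of the familiar.

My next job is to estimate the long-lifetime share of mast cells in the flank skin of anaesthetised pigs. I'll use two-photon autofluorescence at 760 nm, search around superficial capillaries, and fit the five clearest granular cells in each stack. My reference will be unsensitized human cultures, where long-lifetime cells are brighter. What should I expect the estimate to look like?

Taking the clearest few is an entry requirement too, and any class that seldom meets it will be scarce in my data however common it is. Brightness is my GL7, and the faint cells are my maturing B cells. The match isn't exact, since a sorter can simply collect its rejects, whereas mine may need more photons before I can identify them. From the cultures I'd predict too many long-lifetime cells, but I suspect that I'd get too few.

In living human dermis the ranking is inverted, with short-lifetime cells about 2.5 to 2.7 times brighter. No one has explained this, so I need to check it in pigs. I'll drop the five-cell rule and compare both groups at the same depths, including faint, round cells in collagen gaps. Exposure and threshold will follow the dimmer group, which may need three times as long at the same safe power. If longer rescans with a lower threshold raise the long-lifetime share, I'll adopt those settings and check again.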